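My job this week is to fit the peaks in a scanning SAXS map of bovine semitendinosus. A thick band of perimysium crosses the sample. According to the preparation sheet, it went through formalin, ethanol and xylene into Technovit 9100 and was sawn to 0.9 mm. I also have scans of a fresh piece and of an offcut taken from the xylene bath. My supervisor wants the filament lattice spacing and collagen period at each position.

My instinct is to trust the sturdy collagen and write off the lattice, especially as ethanol alone can abolish muscle peaks. Neither consideration predicts what the full protocol does. Technovit 9100 can remove every collagen order while leaving broadened (1,0) and (1,1) peaks at about 1.4 times native q.

So I will divide the fresh piece's muscle positions by 0.7, expecting roughly 0.25 and 0.43 nm⁻¹. I will refine those on equatorial sums, then fit two loosely bounded Gaussians plus background per pixel. Before believing them, I want a position ratio near √3 and scattering across the fibres. I will report d = 2π/q as altered by processing, probably about 30% below native.

I will fit collagen only if the summed perimysium meridian shows orders at 2πn/D for D around 64–67 nm, and then use the fifth and sixth. Otherwise I will report the period as unmeasurable and request formalin-only tissue. Collagen peaks in the xylene offcut would place the loss at embedding.

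These expectations rest on very little material, so my own summed profiles must decide.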